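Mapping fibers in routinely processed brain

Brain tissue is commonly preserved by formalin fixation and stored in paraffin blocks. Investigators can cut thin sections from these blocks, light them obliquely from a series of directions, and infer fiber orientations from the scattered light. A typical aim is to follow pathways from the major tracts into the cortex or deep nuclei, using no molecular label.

The pathways of interest enter gray matter, and that makes the timing of the scan important. Sections still containing paraffin scatter strongly and reveal orientations in both gray and white matter. Once xylene has removed the wax, tracts remain measurable but gray matter directions are lost in noise, so fibers can appear to stop at the boundary. Subsequent staining offers only partial recovery.

Acquire the images before dewaxing. Mount sections about 5 µm thick, dry them without melting the wax, and clean the exposed glass. Apply no solvents. With the light at about 45°, record a complete turn in 10–15° increments, using a single exposure selected on the waxed tissue. Divide every image by the corresponding blurred, normalized diffuser image. The mean angle of two opposing peaks, modulo 180°, gives the orientation.

Wax probably acts by raising refractive index contrast, although neither the explanation nor the size of the benefit is well established. Confirm coherent gray matter directions in neighboring sections before staining, and compare specimens at matching stages.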